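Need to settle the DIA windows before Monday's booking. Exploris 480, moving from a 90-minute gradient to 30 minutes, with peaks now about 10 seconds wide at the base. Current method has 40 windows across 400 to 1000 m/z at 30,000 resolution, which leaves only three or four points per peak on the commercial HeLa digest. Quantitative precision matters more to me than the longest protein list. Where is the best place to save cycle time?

Drop the MS2 resolution to 15,000 first. That halves the transient from 64 to 32 ms and takes your cycle from about 3 seconds to roughly 1.8. For seven or eight points across a 10-second peak you need 1.25 to 1.4 seconds, so get the rest by trimming the mass range and using fewer windows.

On Monday I'd run 25 windows of 20 m/z across 400 to 900, with 1 m/z overlap. Relatively few useful precursors lie above 900, so you lose little. Use a normalised MS2 AGC target of 1000%, your existing collision energy and one MS1 scan at 60,000. That should give about 1.2 seconds per cycle and eight points per peak.

Set the MS2 maximum injection time to Auto or 22 ms. If you carry over 50 ms or more from the old method, filling becomes the limiting step and you lose most of the gain. If you use FAIMS, stick to one compensation voltage.

The price is fewer ions per scan and more interference from wider windows. Variable windows recover some selectivity at no cost in time, so if you can, divide the precursors from your HeLa results into 25 roughly equally populated bins. If your real samples are low input, around 50 ng or less, ion counts may matter more. In that case, stay at 30,000 with about 54 ms injection time and use 16 windows of 25 m/z across 450 to 850. I wouldn't go to 7,500, because the sensitivity loss usually outweighs the extra speed.

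If the booking allows, run those two methods in alternating triplicates at your real sample load. Choose by the number of precursors with a CV below 10% and the median CV among those shared by both, since an overall median can flatter the method that sees only abundant peptides. Check the actual MS1 spacing in the first file, and if your narrowest peaks have fewer than six points, remove a few windows before queuing the rest.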